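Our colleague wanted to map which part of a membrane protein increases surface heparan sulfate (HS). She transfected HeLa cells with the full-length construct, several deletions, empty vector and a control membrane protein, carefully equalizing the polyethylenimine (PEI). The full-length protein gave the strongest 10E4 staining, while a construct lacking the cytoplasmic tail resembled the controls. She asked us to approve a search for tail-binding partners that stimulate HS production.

Our review advised postponing the search, because she had not yet shown that HS rises. PEI draws HS proteoglycans off the surface. The tail might simply help counter that depletion, producing the same pattern however carefully the doses were equalized.

We asked her to repeat the panel using Lipofectamine, beside a PEI set and untreated cells, with one trypsin-free harvest. She should first confirm that empty vector in lipid stains like untreated cells, switching to electroporation if necessary. She should also confirm comparable surface expression with a probe that does not bind HS.

Each construct's background-subtracted median, divided by that of its empty vector, gives R. Reagent dependence is log(R with PEI) − log(R with lipid), reported with a confidence interval from independent transfections.

Pursuing HS production becomes reasonable if full-length protein exceeds controls and untreated cells with both reagents. Recovery toward untreated levels only with PEI would instead suggest protection. That phenomenon is thinly documented, so she would need to measure internalization before attributing it to endocytosis.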